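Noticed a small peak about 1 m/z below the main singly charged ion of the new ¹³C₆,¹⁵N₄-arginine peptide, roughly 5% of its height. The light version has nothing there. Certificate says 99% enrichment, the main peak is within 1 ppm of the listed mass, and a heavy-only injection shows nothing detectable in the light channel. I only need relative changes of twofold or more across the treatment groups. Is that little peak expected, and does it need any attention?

Yes, it's expected, and it needs no correction for what you're doing. That peak comes from molecules in which one of the ten labeled positions carries ¹²C or ¹⁴N.

The 99% on the certificate refers to each atom. With ten positions, exactly 99% would give a peak about 10% as tall as the main one, so your 5% suggests roughly 99.5% enrichment, comfortably consistent with the specification. The light peptide has nothing there because its monoisotopic peak already contains only the lightest isotopes.

What could have mattered is completely unlabeled peptide in the standard, since that would add to your endogenous signal and compress the fold changes. Your heavy-only injection has checked for that, provided you loaded at least as much as the samples will contain. The small peak itself is still 9 Da above the light monoisotopic mass, and it is a constant fraction of the standard, so it cancels when you compare groups.

For the runs themselves, I'd keep to the usual routine:

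- Add the same amount of the same lot to every sample, ideally within about tenfold of the endogenous level.
- Integrate the same isotope peaks or transitions throughout, and compare light/heavy ratios between groups.
- Freeze single-use aliquots in low-binding tubes, because adsorption and repeated thawing are more likely sources of error.

If you later need absolute amounts, account for the roughly 5% of the standard that falls outside the fully labeled form. For twofold relative changes, go ahead and use it as it is.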